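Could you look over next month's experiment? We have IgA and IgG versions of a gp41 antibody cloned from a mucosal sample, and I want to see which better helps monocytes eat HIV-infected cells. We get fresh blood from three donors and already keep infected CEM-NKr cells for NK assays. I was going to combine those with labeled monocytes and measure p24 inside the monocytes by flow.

My main change is to get your targets from that blood too. Monocytes may not ingest CEM-NKr at all, most likely because the cells exceed them in size, and then both isotypes would look useless.

1. Negatively select CD4+ T cells, activate them for 48 hours with phytohemagglutinin, and assay three to four days after your usual infection. You need only 10–40% of live cells to be p24-positive.
2. Confirm that the monocytes express CD89, the IgA receptor.
3. Plate 30,000 targets with each antibody across 0.05–1 µg/mL for 30 minutes at 37°C. Include irrelevant IgA, irrelevant IgG, and antibody-free wells.
4. Add 90,000 dyed monocytes and leave them for three hours.
5. Wash and stain surface CD3 to reveal attached targets. Then fix, permeabilize, and stain p24.
6. Gate on the antibody-free wells. From each percentage of p24-positive monocytes, subtract the value for the matching irrelevant isotype.

Expect a modest signal, perhaps a tenth to a fifth of monocytes for a good antibody. Evidence against the line is limited and inconsistent across labs, so try both targets with your first donor.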